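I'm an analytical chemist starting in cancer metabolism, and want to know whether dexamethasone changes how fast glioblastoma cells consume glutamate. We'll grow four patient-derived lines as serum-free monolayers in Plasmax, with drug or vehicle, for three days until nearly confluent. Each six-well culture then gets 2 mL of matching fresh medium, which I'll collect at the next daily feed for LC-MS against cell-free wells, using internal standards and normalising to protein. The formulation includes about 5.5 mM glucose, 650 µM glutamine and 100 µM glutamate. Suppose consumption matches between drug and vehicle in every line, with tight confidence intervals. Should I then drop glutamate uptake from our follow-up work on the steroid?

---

Cell-free wells account for evaporation and chemical changes in the medium, while internal standards handle matrix effects. Serum-free culture largely removes background steroids, and three days should suffice for a transcriptional response. The remaining issue is whether matching endpoints would imply matching rates.

Each well receives 2 mL at 100 µM, which is only 200 nmol of glutamate. Over 24 hours, net uptake of about 8 nmol per hour would remove all of it. A nearly confluent well might hold a million cells and a few tenths of a milligram of protein, so exhaustion requires only around 0.5 nmol per minute per milligram. That is well within reach of glial cells expressing glutamate transporters. Some glioblastoma cultures release glutamate instead, but serum-free, patient-derived lines can retain astrocytic features, making avid uptake plausible, though labs differ on whether such lines actually exhaust the supply.

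If vehicle cells cleared the supply in sixteen hours and treated cells in eight, both would show about 200 nmol consumed. With similar protein contents, the calculated rates would match, and the intervals would be tight because they mostly reflected how much glutamate had been pipetted in. Settling at a low concentration where uptake balances release would have much the same effect. Glucose and glutamine start at 11 and 1.3 µmol, so the cultures could look healthy throughout. A hidden difference is also biologically credible, because dexamethasone can induce glutamine synthetase, which consumes glutamate.

Exhaustion is a serious possibility on these numbers, though not a certainty, so matching consumption alone should not remove uptake from the follow-up. Sample small aliquots after the feed, for example at 0, 1, 2, 4, 8 and 24 hours, and compare slopes while most of the glutamate remains, correcting for the volume withdrawn. If those early rates also match, it is reasonable to drop net glutamate consumption as a steroid effect under these conditions.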